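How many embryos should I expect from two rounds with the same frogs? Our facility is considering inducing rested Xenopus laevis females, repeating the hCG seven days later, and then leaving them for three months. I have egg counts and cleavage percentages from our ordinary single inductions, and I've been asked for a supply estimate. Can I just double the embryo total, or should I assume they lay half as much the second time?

**Best answer:** Doubling probably overstates your embryos, while halving the second clutch understates your eggs. These frogs generally lay about as much a week later. The likelier loss is in fertilisability.

For each female, take her usual egg count N and cleavage proportion p, scored on about 200 eggs. Forecast N × p embryos from round one and N × 0.65 × p from round two. Together, that is twice the eggs but about 1.7 times the embryos.

For E embryos in round two, inseminate E / (0.65 × p) eggs. Matching round one takes roughly 50% more eggs and dishes, or additional females if you already use everything. Run several separate clutches, because they vary enormously, and check cleavage early enough to fertilise more.

Label the 0.65 as provisional, since the decline is less well supported than the unchanged clutch size. Check it against your own ratio of mean second-round to first-round cleavage over several cycles, with same-day, same-sperm rested controls. You will also need ethical approval, as the repeat adds short-term stress.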